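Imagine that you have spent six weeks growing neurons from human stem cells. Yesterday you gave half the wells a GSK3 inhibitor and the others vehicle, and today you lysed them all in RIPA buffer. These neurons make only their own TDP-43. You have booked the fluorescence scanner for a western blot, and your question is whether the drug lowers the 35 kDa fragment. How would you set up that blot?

Your biggest decision is the primary antibody, and I would begin with Abcam ab57105. You may be tempted by Proteintech 10782-2-AP because its immunogen overlaps the fragment. But overlap does not guarantee sensitivity. You can get a handsome full-length band while the scarce fragment stays invisible, and your drug could more than halve it without your knowing. Now, laboratories disagree here, and the support for ab57105 comes from neuroblastoma cells. So try both on spare vehicle lysate, and look for a fragment you could still measure after that large a loss.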